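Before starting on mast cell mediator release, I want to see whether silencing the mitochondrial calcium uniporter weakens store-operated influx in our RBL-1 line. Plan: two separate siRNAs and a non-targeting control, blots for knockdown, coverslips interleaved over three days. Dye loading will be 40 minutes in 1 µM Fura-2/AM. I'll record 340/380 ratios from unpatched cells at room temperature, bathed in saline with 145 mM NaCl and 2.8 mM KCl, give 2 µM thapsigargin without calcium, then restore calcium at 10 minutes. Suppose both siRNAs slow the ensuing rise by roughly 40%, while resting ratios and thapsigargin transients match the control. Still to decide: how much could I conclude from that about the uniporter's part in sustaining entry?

I could conclude that the uniporter is needed for full store-operated entry in these cells, given confirmed knockdown. Two agreeing siRNAs make off-target effects unlikely, and matching thapsigargin transients argue for comparable store release. Losing mitochondrial uptake should, by itself, steepen the cytosolic rise, so the slowing points to reduced influx.

Could unclamped voltage mislead me? A 40% reduction would take roughly tens of millivolts of depolarisation, which the strong inward rectifier of RBL-1 cells resists in 2.8 mM potassium. Even a contribution from voltage would still mean that entry depends on the uniporter. I'll report a roughly 40% slower calcium rise on readdition and move on to mediator release.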